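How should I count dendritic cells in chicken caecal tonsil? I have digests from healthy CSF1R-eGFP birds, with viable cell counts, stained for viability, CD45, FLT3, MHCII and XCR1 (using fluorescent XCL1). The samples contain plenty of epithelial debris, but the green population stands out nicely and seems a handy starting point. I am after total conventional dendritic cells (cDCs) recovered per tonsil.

Use CD45 and viability to clean up the digest, and leave the green channel until last. In spleen, starting from eGFP captures only about four-fifths of cDCs. The rest have equally abundant CSF1R on their surface, but the reporter fails to show it. Evidence for that proportion is limited, and it cannot be assumed for tonsil, so you need gates that reveal your own.

Draw a generous leukocyte scatter gate, then keep single, live, CD45-positive cells. Dead cells must go because they pick up XCL1 nonspecifically. View everything remaining on FLT3 and XCR1 axes, and enclose the FLT3-high XCR1-positive group. Your answer is that group's event count over all live singlet events, times the viable cells in the digest.

Since you are outside spleen, revalidate the gate. Check that a distinct bright FLT3 cluster exists, that it binds XCL1 above a fluorescence-minus-one control, and that it is MHCII-high. Then compare its eGFP with tissue from a non-transgenic bird. This shows how many cDCs the reporter misses, and those cells stay in your total.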